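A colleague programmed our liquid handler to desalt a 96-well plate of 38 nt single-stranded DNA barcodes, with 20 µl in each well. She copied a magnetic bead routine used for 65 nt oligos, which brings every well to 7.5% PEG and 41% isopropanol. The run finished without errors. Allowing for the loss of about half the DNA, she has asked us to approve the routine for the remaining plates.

Raise the isopropanol to at least 51% before running another plate. For 51%, dispense 65 µl of beads (20% PEG, 2.5 M NaCl) and 89 µl of pure isopropanol per well, which keeps PEG at 7.5%. Binding depends sharply on length, on a robot as in a tube. The copied setting captures nearly all of a 65-mer but sends most of these barcodes to waste, leaving perhaps a tenth or slightly more. The new setting should retain around four-fifths. Verify isopropanol dispensing, and compare input with eluate in a few wells by fluorometry.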